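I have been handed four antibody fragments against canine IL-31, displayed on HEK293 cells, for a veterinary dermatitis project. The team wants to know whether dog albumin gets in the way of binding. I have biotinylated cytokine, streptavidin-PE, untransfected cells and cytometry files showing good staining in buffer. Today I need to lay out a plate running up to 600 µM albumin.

Untransfected cells won't give me the whole baseline. Albumin this concentrated may boost staining only where cytokine is bound, hiding partial competition while my blanks look perfect. I therefore need a row displaying an unrelated IL-31 binder with no albumin affinity, at every albumin dose.

After correcting for background and display, I'll compare each fragment's fold change from zero albumin with that row's. Climbing together means retained binding, whereas lagging suggests competition. Support for this effect is slim and comes from bacteria, so that row also tests whether my cells show it.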